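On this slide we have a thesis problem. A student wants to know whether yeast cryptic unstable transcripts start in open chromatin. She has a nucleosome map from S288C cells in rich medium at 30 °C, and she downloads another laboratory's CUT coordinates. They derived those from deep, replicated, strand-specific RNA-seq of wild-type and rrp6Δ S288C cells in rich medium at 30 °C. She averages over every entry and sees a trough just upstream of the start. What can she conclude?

She can conclude that these CUTs, on average, start beside a nucleosome-depleted region.

Now, when would I hesitate over a downloaded list? I would hesitate if it came from old arrays, say, or from cells grown quite differently. Some entries might then fail to accumulate when Rrp6 is removed, and that minority could put a feature into the average that real CUTs lack. We would have to retest each entry and plot the passes and failures apart.

But look at where her coordinates came from. The strain, medium and temperature match hers, and the defining response was measured by sensitive, replicated sequencing. That work is already done, and it doesn't matter that somebody else did it. Averaging every entry was right.

So she finishes the figure in the ordinary way. She shows 500 base pairs around the start, oriented by strand and unstretched, with protein-coding promoters alongside. She notes which CUTs share a promoter with a neighbouring gene. And she keeps her wording descriptive, because an average profile cannot tell her what opened the chromatin.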